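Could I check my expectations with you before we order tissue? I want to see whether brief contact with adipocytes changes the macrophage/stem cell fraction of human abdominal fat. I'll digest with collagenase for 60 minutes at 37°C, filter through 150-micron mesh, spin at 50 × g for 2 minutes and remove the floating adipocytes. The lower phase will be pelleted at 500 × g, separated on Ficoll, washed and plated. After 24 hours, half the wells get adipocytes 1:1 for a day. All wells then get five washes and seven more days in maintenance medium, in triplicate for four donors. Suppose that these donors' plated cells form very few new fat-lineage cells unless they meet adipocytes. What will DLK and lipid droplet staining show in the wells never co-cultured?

My first thought is whether adipocytes could survive the isolation and later pass for new fat-lineage cells. Taking them as roughly 0.08 g/mL lighter than the medium, I estimate that a 100-micron cell rises about two centimetres per second at 50 × g. Even a 20-micron cell rises roughly a millimetre per second, or about ten centimetres in your two minutes, so flotation has time to work.

Stragglers then face a spin ten times stronger, which moves them away from the pellet, followed by Ficoll and washing. In culture they float away from the plastic, and five washes remove them again. To populate the controls, appreciable numbers would have to escape every step. An hour of collagenase and the mesh should leave few clumps capable of dragging them down, and any rare survivor would usually show one large droplet and no DLK, which marks preadipocytes.

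I also wonder about macrophages taking up lipid released during digestion. That could leave some small droplets, but the exposure is brief compared with nine days of culture, and droplets alone would not make these cells look like DLK-positive preadipocytes. Maintenance medium supplies little drive for further fat accumulation.

Given your premise, I expect the wells never co-cultured to contain mostly adherent macrophages and spindle-shaped stromal cells, with few DLK-positive cells and little lipid staining beyond scattered small droplets. Mature adipocytes should be absent or rare. These wells should provide a low baseline for the comparison, and I would order the tissue as planned.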